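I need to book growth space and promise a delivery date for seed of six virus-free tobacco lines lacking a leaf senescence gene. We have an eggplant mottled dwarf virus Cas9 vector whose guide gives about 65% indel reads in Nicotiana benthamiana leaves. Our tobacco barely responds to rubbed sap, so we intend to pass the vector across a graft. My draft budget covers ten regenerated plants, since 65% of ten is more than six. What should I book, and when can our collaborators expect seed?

Book room for about 70 regenerants, and allow roughly four months from grafting to rooted plants, followed by seed production and progeny testing.

Your schedule depends first on making tobacco the rootstock. Putting it on top seems sensible for phloem transport but gives only about a third as much editing. That advantage rests on limited evidence, so measure your tobacco leaves before fixing a date. The N. benthamiana figure cannot stand in for them.

1. Under insect-proof containment, match healthy plants aged six to eight weeks. Behead the tobacco, retaining several leaves and buds, split it about 1 cm deep, and bind in an N. benthamiana wedge.
2. Allow seven days at 27°C, 80% humidity and continuous light. Continue at 25°C with 16-hour days.
3. Inoculate two leaves of the healed scion with fresh infected sap, then rinse.
4. Allow about four weeks for symptoms to reach the tobacco side shoots and one more before picking young symptomatic leaves.
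5. Sequence each homeolog, calculate indel reads over total reads, and select the best leaves.
6. Give sterilized discs four to six weeks on Murashige and Skoog medium with 1 mg/L benzylaminopurine and no selection, then about three weeks of hormone-free rooting.
7. Genotype all target copies and run RT-PCR for the virus.
8. Self the knockouts, including infected ones. Seed progeny are expected to be virus-free, but verify this and the edits before shipping, because chimeras may not transmit them.

Ten plants fall short because regeneration apparently favors uninfected cells. Even tobacco leaves at 65% would give only about a third edited plants, and fewer complete knockouts. With well-edited leaves, budget one knockout in seven. Six then need 6 × 7 = 42 regenerants on average, and 70 provides a margin. Only about a tenth of regenerants will be both edited and virus-free, so avoid discarding infected knockouts.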